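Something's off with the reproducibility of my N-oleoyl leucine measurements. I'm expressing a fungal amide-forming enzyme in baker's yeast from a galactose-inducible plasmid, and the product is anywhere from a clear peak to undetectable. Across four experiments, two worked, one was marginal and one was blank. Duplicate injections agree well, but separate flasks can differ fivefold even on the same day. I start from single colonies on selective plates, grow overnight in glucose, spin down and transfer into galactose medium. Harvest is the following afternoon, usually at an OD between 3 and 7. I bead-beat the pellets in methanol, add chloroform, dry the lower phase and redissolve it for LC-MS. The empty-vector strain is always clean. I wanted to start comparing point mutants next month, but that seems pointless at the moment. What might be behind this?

My best bet is uneven induction. Glucose represses GAL promoters, so carryover and differences in preculture state give each flask a different lag. In order of likelihood:

1. Induction varies. Preculture in selective 2% raffinose, dilute to OD 0.4, add 2% galactose and harvest at a fixed time, say 24 hours. Without raffinose, wash mid-log cells twice before transfer.
2. Colonies differ in plasmid copy number, or lose the plasmid. Keep selection throughout induction and use fresh transformants. Compare colony counts on selective and rich plates to check retention.
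3. Recovery varies. N-oleoyl leucine is an acid, so it can escape into the medium or upper phase. Extract equal OD units, acidify to pH 2 to 3, keep solvent ratios fixed and redissolve in methanol. Add another N-acyl amino acid as an internal standard before bead-beating, and check the medium once.
4. Substrate runs short, especially if leucine is omitted for selection. Try feeding 0.5 mM oleate in Tergitol, plus leucine if your marker allows.

To separate these, induce three colonies in duplicate flasks using your old and the raffinose protocols, splitting each pellet for two extractions. Disagreement between halves implicates extraction, between colonies the plasmid, and tighter results with raffinose implicate induction.

If scatter persists, integrate a single copy at a defined locus, which also makes mutant comparisons fairer.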